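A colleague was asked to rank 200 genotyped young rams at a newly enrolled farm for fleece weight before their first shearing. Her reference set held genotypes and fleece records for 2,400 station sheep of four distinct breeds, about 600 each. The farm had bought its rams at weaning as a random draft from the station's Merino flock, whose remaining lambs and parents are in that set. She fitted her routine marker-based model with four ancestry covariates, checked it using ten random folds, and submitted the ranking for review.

The usual first choice is just what she used, genomic BLUP with fixed principal components (PCs) assessed by random cross-validation, and this review finds no reason to replace it.

There would be a concern if the rams came from a genetically distinct population missing from the reference set. Fixed PC slopes are not shrunk, so carrying them into unfamiliar ancestry can occasionally ruin a ranking, while a fixed breed factor more often causes a modest loss. Random folds would reveal neither problem. Such a job calls for an intercept-only default and validation that omits one breed at a time.

Here only the address is new. The rams were drawn from the station's Merino flock, and their recorded relatives train the model. Their ancestry is familiar, and predicting randomly withheld Merinos closely resembles the real task.

The work can be signed off by the ordinary procedure:

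1. Correct fleece weights for sex, age and management effects while retaining genetic differences among breeds.
2. Calculate the genomic relationship matrix G and its four leading PCs across all 2,600 animals.
3. Fit an intercept, the four PC slopes and a random genetic effect u with covariance Gσ².
4. Hold out each random tenth of the recorded sheep, refit, and predict the missing records.
5. Report the correlation between predictions and corrected weights within Merinos, so that breed differences cannot inflate it.
6. Refit using every record, and rank the rams on their fitted PC contribution plus predicted u.

The literature on these covariates is not unanimous, and repeating her folds with only an intercept is a cheap local check. With the flock so well represented, the two versions should perform almost equally. Provided the Merino accuracy meets the program's normal standard, her list can go to the farmer.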